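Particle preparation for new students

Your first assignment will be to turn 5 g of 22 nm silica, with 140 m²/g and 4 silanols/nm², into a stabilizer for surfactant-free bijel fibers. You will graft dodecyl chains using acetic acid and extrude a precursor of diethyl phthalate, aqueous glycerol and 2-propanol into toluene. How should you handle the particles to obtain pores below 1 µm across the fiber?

1. Graft with 0.60 mmol of dodecyl silane in ethanol, water and acetic acid at 70 °C. This targets 13% of the silanols.

2. Wash three times with water and measure the pH. Expect about 3, which would give pores up to around 10 µm if you proceeded directly.

3. Add 0.1 M NaOH dropwise to pH 8. This is the crucial step, shrinking pores about tenfold. It probably works by making the particles more negative, with sodium ions, neutralized acid and dispersed aggregates as less favored explanations. Stopping at pH 7 leaves central pores several micrometers wide, while exceeding pH 10 dissolves silica.

4. Centrifuge and redisperse twice in 2-propanol to replace the water, finishing at 30–40 wt%.

5. Mix 16 wt% particles into liquids near the critical composition: 43.4% 2-propanol, 20.8% diethyl phthalate and 35.9% aqueous glycerol (30 wt%) by volume. Extrude into toluene.

6. Judge the result by confocal microscopy, because dried-film contact angles barely reflect pH. Accept the batch if the network is fine from center to edge, even with aligned water cavities.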